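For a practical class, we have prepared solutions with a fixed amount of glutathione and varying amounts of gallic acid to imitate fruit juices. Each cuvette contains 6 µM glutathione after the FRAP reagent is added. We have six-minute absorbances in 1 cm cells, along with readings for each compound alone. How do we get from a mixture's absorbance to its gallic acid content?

FRAP colour counts electrons delivered to iron. Write the blank-corrected absorbance as A = P + T + X, for the phenol, the thiol and their interaction. Subtracting the tiny T still leaves P + X.

Could X be calculated? The iron complex absorbs about 0.022 per µM in your cells. If each thiol supplied one or two electrons by recycling phenol, X would be about 0.13–0.26. Expect more like 0.2–0.4, even with little gallic acid. At two thiols per phenol, A is roughly double P + T, and other pairs can approach fivefold. The mechanism is unproven, so X is a bias you must eliminate experimentally.

Binding the thiol removes T and X together, leaving A = P. Add mercury(II) acetate first, at 2.5 moles per mole of thiol, which is 15 µM final here. More causes turbidity. Staff should handle this highly toxic salt and its hazardous waste.

Check that the blank is unchanged and a masked standard matches gallic acid alone within about 10%, then use your calibration curve. For a total, use CUPRAC, where X is nearly zero.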